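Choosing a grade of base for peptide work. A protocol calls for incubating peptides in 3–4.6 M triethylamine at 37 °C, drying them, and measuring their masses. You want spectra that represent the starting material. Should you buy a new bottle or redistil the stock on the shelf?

Neither choice ensures clean spectra. New and distilled triethylamine both carry trace acetaldehyde, which adds 26.016 Da to peptides. With either, search N-termini and lysines for that shift, and include a pH-matched control in non-amine base. If the adduct matters, leave 12 μmol n-propylamine and 179 μmol triethylamine, made up to about 40 μL with water, for 20 minutes at room temperature before adding 2 nmol peptide. For amine labeling or coupling, try a non-amine base instead. Either way, confirm that the adduct is gone with your own peptides before proceeding.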